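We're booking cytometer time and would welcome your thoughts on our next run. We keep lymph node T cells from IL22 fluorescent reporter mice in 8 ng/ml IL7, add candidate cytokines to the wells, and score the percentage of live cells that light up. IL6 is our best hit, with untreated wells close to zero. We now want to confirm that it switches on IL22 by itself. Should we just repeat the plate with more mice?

Add an arm without IL7 before adding mice. Your screen tested every candidate in combination with IL7, which can be nearly silent alone and still make IL6 much more effective. Subtracting untreated wells cannot remove that effect from a reporter signal. Only a lymphoma line supports this so far, so treat it as an open question for your cells.

Wash well and divide the cells between zero and 8 ng/ml IL7. Within each group, test IL6 at 0, 1, 10 and 50 ng/ml, diluted in IL7-free medium, alongside a stimulus known to activate your reporter. Acquire at 24 hours, and at 48 if the cells last, using a viability dye and counting beads.

For each mouse, find the percentage-point gain over the matching zero-IL6 wells. A reproducibly greater gain with IL7 indicates more than additive induction, often clearest below saturation.

Check absolute live numbers too, because selective death can shift percentages even inside a live gate. If withdrawal depletes the cells or blunts the positive control, read earlier or keep the least IL7 they need, reporting that hit as conditional on it. Prior IL7 exposure may also outlast the wash.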